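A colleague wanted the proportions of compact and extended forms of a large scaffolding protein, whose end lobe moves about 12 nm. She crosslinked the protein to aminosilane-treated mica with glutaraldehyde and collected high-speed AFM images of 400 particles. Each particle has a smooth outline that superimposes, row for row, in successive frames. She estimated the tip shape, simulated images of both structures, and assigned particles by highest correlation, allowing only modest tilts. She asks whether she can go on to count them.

Yes, her template matching suits these images. It becomes unreliable when a molecule shifts or rocks between scan lines, as tethered or loosely adsorbed particles can. The outline then turns ragged, and a score that weights all pixels equally may follow the edge and choose the wrong conformation. Such data call for a classifier and denoiser trained on images simulated with line-by-line motion.

Here, the outlines are smooth and repeat row for row. Random movement would produce different edges on every pass, so these particles are effectively immobile. A static template describes what the tip encountered, and a 12 nm displacement is a coarse distinction. Training a network would spend days correcting a distortion she does not have.

She should finish as usual. For each particle, she keeps the structure with the best correlation over position and plausible orientation, inspects the residual around the lobe, and reports near ties as unassigned. Counting each particle once, she calculates the extended fraction p among N assigned particles, with standard error √[p(1 − p)/N]. The result describes the crosslinked, surface-bound sample.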